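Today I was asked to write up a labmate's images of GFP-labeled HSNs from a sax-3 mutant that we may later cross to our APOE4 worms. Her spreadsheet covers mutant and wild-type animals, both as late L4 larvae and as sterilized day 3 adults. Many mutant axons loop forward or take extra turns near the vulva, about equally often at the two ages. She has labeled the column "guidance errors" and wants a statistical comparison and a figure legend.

The turns are already as common in her larvae as in her adults. I would question her label if axons started out normal and acquired bends during adulthood, as happens with APOE4, where such shapes accompany failing egg laying. Here the faulty routes date from the period when the axon grows, and age adds nothing evident. Her reading stands. I'll calculate the share of axons misrouted in each group, compare mutant with wild type at each age by chi-squared test, and describe a developmental guidance defect in the legend.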